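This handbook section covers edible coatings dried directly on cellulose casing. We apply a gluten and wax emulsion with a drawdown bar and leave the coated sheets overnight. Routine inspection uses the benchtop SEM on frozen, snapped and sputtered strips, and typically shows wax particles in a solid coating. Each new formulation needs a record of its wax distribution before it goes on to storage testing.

1. Prepare a batch with Sudan III added to the wax before emulsifying, and dry it normally. The dye is essential because routine SEM shows fracture contours and can miss wax-rich zones beside the protein.
2. Keep spare emulsion at the drying temperature for the full drying period. Colored cream warns of separation, although it cannot predict which boundary will collect more wax.
3. Section the coated sheet and view it at about 200× using differential interference contrast. This is the deciding observation. Check the outer edge and the casing boundary, since either may carry a band. Include a coating without wax, because edges can create optical fringes.
4. Examine the outer face and, where it peels cleanly, the underside by SEM at 1000–2500×. Visit several spots, as waxy crusts can be discontinuous. Record an inaccessible underside as unchecked.
5. Enter "partly stratified" when bands accompany internal particles. Reserve "dispersed" for color through the whole coating with consistent surface findings. How often layers go unseen is poorly established, and quicker drying or emulsifiers may prevent them, so test each formulation.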